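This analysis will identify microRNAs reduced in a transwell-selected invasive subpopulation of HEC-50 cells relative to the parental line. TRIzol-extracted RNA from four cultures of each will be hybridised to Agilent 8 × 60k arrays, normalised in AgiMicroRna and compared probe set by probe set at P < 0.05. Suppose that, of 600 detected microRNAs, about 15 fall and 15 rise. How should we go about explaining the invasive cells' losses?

Each probe set is tested separately, and at P < 0.05 about 5% of unchanged microRNAs will pass by chance. Among 600, that means about 30 hits, split roughly into 15 down and 15 up. This is just the result supposed here, so the list by itself gives no evidence that the invasive cells have lost any microRNAs. A few changes could be real, but the count cannot tell us which.

We will therefore establish whether there are losses before explaining them. We will apply a Benjamini–Hochberg correction to the moderated tests across all 600 microRNAs and inspect the P-value histogram, which should be roughly flat if little has changed. A large, consistent decrease with a very small P value could survive correction and would deserve follow-up. If nothing survives, we will report that no reduction was detected, noting that four cultures per group can miss modest effects.

Any candidates will be measured by RT-qPCR in fresh cultures, ideally from independent transwell selections. Retesting the original RNA could simply reproduce the chance differences between those cultures, and a single selection cannot separate invasiveness from clonal drift.

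Only for decreases that replicate will we examine causes, such as promoter methylation, deletion or altered processing, and test whether restoring the microRNA reduces invasion. Until then, the 15 remain unconfirmed candidates that need no biological explanation.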